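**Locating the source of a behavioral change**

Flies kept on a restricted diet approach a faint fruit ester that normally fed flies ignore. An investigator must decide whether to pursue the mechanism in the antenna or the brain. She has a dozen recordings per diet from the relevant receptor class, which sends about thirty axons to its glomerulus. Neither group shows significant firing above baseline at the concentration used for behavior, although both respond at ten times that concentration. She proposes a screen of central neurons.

The choice depends on whether the receptors are really silent, and these recordings only limit how large their response could be. An increase buried in each cell's spontaneous firing may become detectable when thirty axons are imaged together, even allowing for optical noise.

Before committing to the screen, estimate a plausible rate increase, Δr, from the confidence intervals and dose-response curves. Measure the between-trial standard deviation, σ, and calculate d′ = Δr√N/σ. With N = 30, the gain over one neuron is at most about fivefold, and correlated noise reduces it. Evidence for this benefit is limited, so test dilutions on either side of the behavioral dose. Image the labeled terminals as one region, average ΔF/F within animals, and require dose-dependent responses above solvent, preferably confirmed postsynaptically.

Next, compare both diets' imaging with full spike dose-response curves. Matching shifts support work on the antenna. A shift in calcium alone calls for examining presynaptic inhibition, synapse number and terminal calcium regulation before claiming altered receptor sensitivity. Unchanged calcium, taken alone, cannot exclude a change in firing.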